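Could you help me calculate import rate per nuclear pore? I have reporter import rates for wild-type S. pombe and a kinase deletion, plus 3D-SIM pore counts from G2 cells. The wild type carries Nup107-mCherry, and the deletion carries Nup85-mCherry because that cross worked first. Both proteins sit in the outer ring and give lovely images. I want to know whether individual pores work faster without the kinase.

Normally one divides import rate by spot count, but your denominators may differ through the tags alone. Nucleoporins give reproducibly different counts, and sharing a ring or a brightness does not make them interchangeable.

Put Nup107-mCherry into the deletion and measure both genotypes together in independent experiments. Within each, calculate (mutant rate / control rate) / (mutant count / control count). To confirm with Nup85, establish its own wild-type baseline beside the Nup107 strain, then compare ratios. Marker offsets have been characterized only narrowly, so don't borrow a conversion factor.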